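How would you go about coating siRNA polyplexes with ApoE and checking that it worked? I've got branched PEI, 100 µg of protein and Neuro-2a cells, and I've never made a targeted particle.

I would adsorb ApoE directly onto preformed polyplexes, which needs no chemistry and little protein, then test separately for binding and receptor-dependent uptake. Skip the polysorbate 80 precoat used to anchor ApoE on solid nanoparticles. It can abolish polyplex uptake even while more ApoE binds and size and charge look normal.

1. Reconstitute the ApoE as the supplier directs and freeze 5 to 10 µg aliquots in low-binding tubes.
2. Mix equal volumes of PEI and siRNA in 10 mM HEPES, pH 7.4, to give 20 µg/mL siRNA. Assuming 25 kDa PEI, start at N/P 10, about 1.3 µg per µg of siRNA, and leave for 20 minutes.
3. Add 0, 0.5, 1 or 2 µg of ApoE per µg of siRNA and incubate for 30 minutes. With 2 µg of siRNA per condition, this uses only 7 µg of protein. Make albumin-coated controls too.
4. Measure size and zeta potential. Modest growth and falling charge suggest coating, while aggregation near neutrality means you should change the ratio. Confirm on a gel that the siRNA stays bound.
5. Pellet the particles at about 20,000 g for 30 minutes and compare pellet and supernatant by ApoE western blot or silver stain. Include ApoE alone, because it can aggregate and pellet by itself.
6. Give Neuro-2a cells 25 to 50 nM fluorescent siRNA in polyplexes for two to four hours without serum, whose lipoproteins compete. Wash with heparin to reduce surface binding and measure uptake by flow cytometry.
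7. Repeat with the LDL receptor family blocker RAP at about 0.5 µM, then check knockdown and viability at 48 hours against scrambled siRNA.

Success means greater uptake than the albumin control, with RAP removing much of that advantage. Expect a small gain at best over bare PEI, which may still beat both through charge alone.

If little ApoE binds, a more hydrophobic polymer may hold it better and give a larger gain. If ApoE binds but adds nothing, try N/P 6 to reduce competing free PEI. Next, try ApoE lipidated with DMPC, since the lipid-free protein binds the LDL receptor poorly. Covalent attachment through a PEG linker is worth the effort mainly if the coating is lost in serum.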